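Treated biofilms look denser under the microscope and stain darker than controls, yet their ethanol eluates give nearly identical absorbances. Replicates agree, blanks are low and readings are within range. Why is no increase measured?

Most likely the ethanol isn't extracting all the dye from the treated biofilms. They visibly take up more stain, but the reader sees only what dissolves, and a dense matrix can hold on to the rest. Incomplete extraction can be very reproducible, so agreeing replicates, low blanks and in-range readings don't rule it out.

Look at the surfaces against white after removing the ethanol. Then add the same volume of 10% acetic acid to every vessel, including controls and any that look clean, covering all the stained material. Shake gently for an hour and read at 570 nm against an acetic acid blank. More dye in this second extract from the treated samples confirms the explanation. If you have already discarded them, do this on the next set and photograph it before and after each extraction.

The fix is to measure both fractions for every sample, repeating with fresh acid until the surface is clear and readings approach the blank. For stubborn material, scrape or sonicate it into the solvent, or try 30% acid or 1 to 2% SDS, and spin out debris before reading. Use dye standards in each solvent to convert readings to dye mass, since absorbances aren't directly comparable between solvents. Report both fractions and compare the totals, as the acid fraction alone describes only the leftover dye.

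If the surfaces are already colourless and the acid releases little, the next possibility is that the treatment packs a similar amount of biomass into a smaller area. Compact patches look darker and denser, while the eluate reports the total for the whole well. Scan the entire surface at low magnification, including the walls, and compare coverage. Also check that the ethanol reaches any ring at the air interface, and that stained pieces aren't washing away between imaging and elution.

Should complete extraction still give equal readings, measure attached protein or dispersed cell counts on parallel samples, or biovolume by confocal microscopy. Those will show whether there is more biofilm or just a different architecture. Confirm any claim of more cells independently too, since crystal violet also binds matrix. Until then, I wouldn't report the ethanol result as evidence that the treatment has no effect.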